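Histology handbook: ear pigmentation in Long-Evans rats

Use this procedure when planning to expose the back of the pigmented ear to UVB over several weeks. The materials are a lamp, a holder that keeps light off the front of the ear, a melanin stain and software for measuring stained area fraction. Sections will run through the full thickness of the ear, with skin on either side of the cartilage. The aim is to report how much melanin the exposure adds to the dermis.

The tempting control is the skin across the cartilage, but skin that receives no direct light can still change. When young female C57BL/6J mice receive repeated dorsal UVB, dermal melanin increases on that face and sinks below the unirradiated level on the other. The difference between faces then overstates the increase. Whether rats respond this way isn't established, so the procedure includes a check.

1. Assign matched rats to an unirradiated group before exposures begin. This step matters most, because these animals supply the untreated value for each face. Similar starting values on the two faces are no substitute, since a reference can move during treatment.

2. Give both groups identical depilation and anaesthesia, so that UVB is the only difference between them.

3. Record which face is which at embedding, and stain both groups together. Otherwise, a batch difference could pass for a change in pigment.

4. Take four measurements per ear: back dermis, back epidermis, front dermis and front epidermis. In the mouse, the shaded epidermis shows no detectable change while the dermis beneath it falls, so the epidermis gives no warning.

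5. For each layer, subtract the control mean for the back of the ear from the irradiated mean for the back. This gives the effect on exposed skin.

6. Repeat that comparison for the front. If its dermal value is lower in irradiated rats, a within-ear reference would exaggerate your result.

7. Add the two faces for each animal, keeping the layers apart, and compare these totals between groups. A strongly asymmetric ear need not have gained pigment overall. In the mouse, the epidermal total clearly rises, whereas the dermal total shows no detectable difference, although noise could hide a real rise.

8. Report the result for each face, and claim a net dermal gain only when the totals support it.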